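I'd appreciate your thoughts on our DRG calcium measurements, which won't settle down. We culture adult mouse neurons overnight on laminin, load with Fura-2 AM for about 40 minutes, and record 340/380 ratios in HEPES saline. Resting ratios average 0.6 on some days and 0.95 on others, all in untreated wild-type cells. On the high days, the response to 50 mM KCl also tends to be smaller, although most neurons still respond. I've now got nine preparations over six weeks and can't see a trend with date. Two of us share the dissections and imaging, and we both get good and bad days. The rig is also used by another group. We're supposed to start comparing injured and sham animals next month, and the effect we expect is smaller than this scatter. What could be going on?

My first suspect is the shared rig. A change in 340 versus 380 exposure, filters or objective shifts every ratio, regardless of who dissected. However, a purely optical scaling leaves the KCl fold change intact, so compare that first. If it shrinks on high days, background or cell condition is more likely.

- For the optics, compare metadata from good and bad days. Save your own configuration, warm the lamp for 20 minutes, and image a sealed Fura-2 free acid standard in fixed calcium each session.
- Weak loading or uncorrected background can shift baselines and compress responses. Check whether high days have dim raw signals, subtract background at each wavelength, and standardise on fresh 2 to 3 µM dye at room temperature with a 20 minute wash.
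- Stressed neurons really do have higher calcium and smaller responses. Fix the digestion time, enzyme lot and trituration, and check saline pH, osmolality and bath temperature.

On the next high day, the standard should separate these. If it has moved, look at the rig. If it hasn't and the cells are well loaded, look at the preparation. Calibrating with ionomycin will confirm that.

For the injury study, prepare and image injured and sham animals together, blinded and in alternating order. Analyse with day as a block and animal as the replicate, which protects the comparison even if some scatter remains.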